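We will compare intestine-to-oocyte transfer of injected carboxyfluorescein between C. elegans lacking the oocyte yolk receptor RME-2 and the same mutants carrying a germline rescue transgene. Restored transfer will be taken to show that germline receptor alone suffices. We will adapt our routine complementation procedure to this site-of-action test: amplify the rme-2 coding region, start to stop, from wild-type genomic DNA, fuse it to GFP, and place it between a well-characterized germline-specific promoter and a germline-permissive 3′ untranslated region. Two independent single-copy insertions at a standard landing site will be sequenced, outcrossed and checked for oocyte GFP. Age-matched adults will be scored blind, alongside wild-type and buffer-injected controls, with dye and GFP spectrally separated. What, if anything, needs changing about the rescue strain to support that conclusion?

If germline RME-2 suffices, the transgenic mutants should show oocyte GFP and recover dye transfer. The question is whether both could also occur if receptor were needed in another tissue.

Mistaking GFP for carboxyfluorescein is addressed by spectral separation, and background fluorescence by the buffer injections. Age matching and blinding cover staging and scoring. Sequencing, outcrossing and two independent insertions make construct errors or background mutations unlikely explanations. A nonfunctional fusion would prevent rescue, so it could not create a false positive.

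The remaining requirement is that the transgene makes receptor only in the germline. The promoter is germline-specific, but it is not the only potential regulatory DNA present. A coding region amplified from genomic DNA, start to stop, retains the native introns, and C. elegans introns can contain enhancers or alternative promoters. This is harmless in routine complementation, where the aim is simply to restore the gene. In a site-of-action test, it could restore expression in the very tissues meant to lack it. A germline-permissive 3′ untranslated region allows germline expression without necessarily preventing somatic expression.

Whether rme-2 introns have such activity is not established by the stated facts. If they do, a little receptor in the intestine or gonadal sheath could assist transfer while the oocytes still showed the expected GFP. Both insertions would agree, since they carry the same introns, and checking oocytes would reveal nothing amiss. The known role of RME-2 in oocytes makes germline sufficiency plausible, but the experiment cannot assume the absence of a somatic contribution when that is what it is testing.

The rescue strain should therefore be built with rme-2 cDNA in place of the genomic coding region, keeping the promoter, untranslated region and landing site, with synthetic introns in GFP to support germline expression. The GFP check should also cover the intestine and somatic gonad in uninjected animals, against nontransgenic autofluorescence. Restored transfer in those lines, without detectable somatic expression, would support the conclusion that germline receptor suffices.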